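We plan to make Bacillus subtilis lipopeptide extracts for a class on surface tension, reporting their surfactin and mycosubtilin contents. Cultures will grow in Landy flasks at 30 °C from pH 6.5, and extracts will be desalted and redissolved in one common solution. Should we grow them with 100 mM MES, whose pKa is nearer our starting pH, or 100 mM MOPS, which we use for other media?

Buffer carrying over into the class measurements is the natural concern, but desalting takes care of it.

What matters more is that you are choosing a major ingredient solely by how well it performs its intended job. At high concentration, its other chemistry can count for as much. When certain reactive sugars are coupled in pyridine, the solvent itself attacks them and diverts material from the product, whereas its bulkier relative lutidine is much less able to do so.

Your two buffers may be similarly unequal, though that analogy supplies neither a mechanism nor a winner. An inhibitory one would give weak extracts despite a reassuring pH curve, and you might blame the strain.

Here the one to avoid is MES. At 100 mM it can leave very little surfactin and around a sixth of the mycosubtilin made in MOPS. The evidence is limited to one strain and does not exclude a contaminant.

Take 100 mM MOPS (20.9 g/L free acid), with no MES blended in, and expect roughly 0.2 units more drift. Allow at least 72 hours, checking pH and both products twice daily. Surfactin can stay low through 48 hours, while mycosubtilin can crest and recede, so set the harvest from those curves.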